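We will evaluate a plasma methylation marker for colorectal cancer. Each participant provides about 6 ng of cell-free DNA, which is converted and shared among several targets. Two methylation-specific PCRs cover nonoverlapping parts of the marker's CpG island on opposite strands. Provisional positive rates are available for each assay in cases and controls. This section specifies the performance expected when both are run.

Amplification in either assay will define a positive marker. We will not assume redundancy, because the assays draw on separate, scarce tumor fragments and may detect substantially different participants. From sensitivities a and b, with M the greater, projected sensitivity will be M + 0.7(a + b − ab − M). This retains most of the gain under independence while allowing for common shedding. The same formula will project the increased false positive rate. Because the multiplier rests on limited urine evidence, we will re-estimate it in pilot plasma specimens before fixing the threshold.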